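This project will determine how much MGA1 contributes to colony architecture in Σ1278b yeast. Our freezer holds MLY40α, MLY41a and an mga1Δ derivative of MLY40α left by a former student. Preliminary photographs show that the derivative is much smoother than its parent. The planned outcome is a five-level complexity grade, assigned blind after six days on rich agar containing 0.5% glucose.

The primary comparison will be a fresh mga1Δ in MLY41a against MLY41a itself, after sequencing confirms intact RIM15. The existing pair would overstate the gene's contribution: MLY40α carries a RIM15 nonsense allele, 1216G>T, that scarcely changes colonies alone but greatly strengthens the otherwise weak mga1Δ phenotype.

We will treat the inherited knockout as a double mutant and check this by restoring RIM15, which should restore most wrinkling. All contrasts will stay within one mating type, because MATα independently lowers complexity a little in this lineage.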